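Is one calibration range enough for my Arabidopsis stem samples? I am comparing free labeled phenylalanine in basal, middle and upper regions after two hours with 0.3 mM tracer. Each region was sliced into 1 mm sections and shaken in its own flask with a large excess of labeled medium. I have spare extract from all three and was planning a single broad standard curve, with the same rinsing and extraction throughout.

Run your single broad curve, and check that a spare extract from each region falls within it. Upper tissue needs much lower standards when label enters through the cut end of a whole stem, because the lignifying base appears to consume it on the way up. Your slices each sat directly in excess medium, so no region could intercept another's supply. There is no reason to build in a twentyfold drop. Rinse and extract as planned, measure labeled and unlabeled phenylalanine, and compare the regions per gram of fresh weight.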